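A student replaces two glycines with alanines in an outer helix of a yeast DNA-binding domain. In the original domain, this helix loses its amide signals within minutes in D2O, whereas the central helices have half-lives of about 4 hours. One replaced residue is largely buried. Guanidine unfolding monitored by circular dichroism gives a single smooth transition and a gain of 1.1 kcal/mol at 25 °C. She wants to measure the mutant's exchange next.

Question 1. Should she expect the central helices to exchange six times more slowly?

No. That figure, exp(ΔΔG/RT), is a likely ceiling, and she should plan for a ratio near one. Rapid exchange shows that the altered helix is labile, regardless of burial. Its melting can blend with core unfolding into one curve, inflating the fitted global gain.

Question 2. How should she collect the data?

She should follow both domains under matched conditions, taking frequent two-dimensional spectra from 1 to 12 hours and aiming for 5% precision in the rates. Immediate one-dimensional spectra will catch the outer helix, where changes may be larger. Support for a small core effect is limited, so she also needs a few points over the following days.

Question 3. How can she distinguish local from global stabilization?

She calculates PF = k_intrinsic/k_observed and, under EX2 conditions, ΔΔG = RT ln(PF_mutant/PF_parent). Only the most protected core amides give the global value. If it falls well below 1.1 kcal/mol, she should check for self-association and seek local evidence in sharper lines, more helical shifts and slower proteolysis.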